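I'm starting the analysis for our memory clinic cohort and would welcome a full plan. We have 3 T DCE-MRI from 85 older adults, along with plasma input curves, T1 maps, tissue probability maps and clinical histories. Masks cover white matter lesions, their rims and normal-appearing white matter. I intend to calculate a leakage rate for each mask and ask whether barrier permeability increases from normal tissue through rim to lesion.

Report plasma volume (vp) beside leakage, and compare regions both before and after adjusting for it. The Patlak slope (PS) is roughly permeability times vessel surface area, so your intended comparison cannot separate the two.

1. Clean the lesion masks by dropping voxels with cerebrospinal fluid probability above 0.05 or T1 above 4000 ms. Lesion PS may fall by around a tenth.
2. Fit each region-averaged curve, keeping the slope and the intercept, vp. Patlak assumptions can fail if leakage is fast.
3. Compare both quantities across regions. Labs obtain opposite directions for lesion vp, rim vp and rim PS, so verify each yourself. Plot PS against vp to assess overlap, linearity and similarity of slopes.
4. For the central analysis, fit `mmrm(PS ~ region + us(region | id), data = d)` in R, and again with `+ vp`. Report the vp effect and both sets of contrasts with confidence intervals. Treating regions as independent can understate their differences.
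5. Separate vp into each person's mean and the regional deviation, since relationships between and within people may differ.
6. Include age, sex and vascular risk factors.
7. Calculate depth from each voxel's distances to cortex and ventricle as d_cortex / (d_cortex + d_ventricle). Cut normal white matter into three equal-volume bands and compare lesions at matching depth, because PS and vp can both increase near the ventricles.
8. Repeat with the extended Tofts model, as fitting itself may create some of the coupling between PS and vp.

Take most care over interpretation. Unadjusted contrasts measure leakage per tissue volume, and an increase that withstands adjustment points to higher permeability without establishing it. However, vp is noisy and does not measure surface. Lesions can have fewer, wider vessels that store more plasma per unit surface, so a contrast can vanish even when walls are leakier. Estimating permeability itself requires dividing PS by an independent surface estimate, such as one from vessel architecture imaging.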